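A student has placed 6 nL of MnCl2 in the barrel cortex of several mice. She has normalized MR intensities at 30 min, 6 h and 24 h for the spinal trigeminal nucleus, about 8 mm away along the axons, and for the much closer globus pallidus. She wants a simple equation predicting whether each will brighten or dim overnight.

Let regional manganese M obey dM/dt = J − kM, where J is supply and kM approximates clearance. For a direct target, J is proportional to the cortical store at time t − L/v.

With L = 8 mm and v near 5 mm/h, that delay is only 1.6 h, so distance barely affects the overnight change. As the store empties, J drops below kM and the trigeminal signal should fall. A loaded striatum may hold pallidal J above kM, prolonging its rise.

This model is heuristic. Test the sign of S(24 h) − S(6 h), using regional intensity S, and verify cortical fading.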